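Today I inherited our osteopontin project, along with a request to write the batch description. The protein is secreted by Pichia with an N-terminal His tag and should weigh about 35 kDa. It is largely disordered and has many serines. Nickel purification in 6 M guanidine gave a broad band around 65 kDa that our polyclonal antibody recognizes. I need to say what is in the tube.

Bands like this arise after secretion has exposed a floppy chain to both proteases and O-mannosylation. The sugars can more than offset the lost length, so my 65 kDa species could be a fragment. Capture in guanidine does not prove that the tag survives, since tagless pieces can copurify, probably through native histidine clusters. I will compare anti-His and anti-osteopontin blots, get Edman starts for every major band, including the highest, and check the other end with a C-terminally tagged construct. Until both ends are confirmed, I will write "possibly truncated."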